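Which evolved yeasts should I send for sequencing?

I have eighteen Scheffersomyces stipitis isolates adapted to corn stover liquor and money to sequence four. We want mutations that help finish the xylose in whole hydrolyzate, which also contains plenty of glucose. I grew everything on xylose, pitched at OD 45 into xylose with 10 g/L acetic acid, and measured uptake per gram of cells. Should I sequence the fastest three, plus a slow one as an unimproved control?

Best answer: Hold the order, because your slow control could be your best strain. In whole hydrolyzate, cells use glucose first, then induce xylose metabolism under acid stress. Adaptation may have improved that switch, which your xylose-grown inocula skipped.

Repeat the assay with every isolate and the parent grown separately on glucose and on xylose, harvesting while sugar remains. Measure uptake from pitching so lag counts, and rank each set against the parent. The order may hold, but if it reverses, choose mainly from the glucose-grown leaders. Your control should look unimproved in both.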